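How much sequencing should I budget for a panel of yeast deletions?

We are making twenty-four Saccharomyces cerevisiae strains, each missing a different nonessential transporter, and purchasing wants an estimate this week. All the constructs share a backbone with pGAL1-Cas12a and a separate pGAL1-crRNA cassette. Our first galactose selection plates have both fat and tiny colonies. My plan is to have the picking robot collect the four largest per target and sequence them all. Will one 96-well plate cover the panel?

It may, but change the robot's settings first, or you could spend that plate mostly on unedited clones. Your backbone repeats the GAL1 promoter, and recombination between the repeats tends to produce fast growers with poor editing. They have probably lost some editing machinery while staying selectable. Intact plasmids slow their hosts, so even a harmless deletion is more likely to turn up in a tiny colony.

Plate sparsely, allow four to five days at 30°C, and collect small, isolated colonies, by hand if necessary. For a few targets, test eight to twelve by PCR using primers outside the donor arms. Include several fat ones, because the size of the advantage needs measuring in your backbone.

With p as the edited fraction of small colonies, screen ln(0.05)/ln(1 − p) per target, rounding up. If p were 0.4, six would give each target a 95% chance of a hit, making 144 PCRs. Sequence only clean positives, perhaps two per target, and reserve the remaining wells for repeats, since guides differ.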